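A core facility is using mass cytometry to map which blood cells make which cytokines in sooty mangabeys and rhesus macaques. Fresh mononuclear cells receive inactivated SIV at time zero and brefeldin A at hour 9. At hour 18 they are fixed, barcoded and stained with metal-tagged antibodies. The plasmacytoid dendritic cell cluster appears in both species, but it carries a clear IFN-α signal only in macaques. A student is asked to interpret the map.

The cells were free to secrete for nine hours before anything was trapped, and all three questions turn on that interval.

**1. Does the blank mangabey cluster show that these cells never responded?**

It does not. Metal-tagged antibodies, like fluorescent ones, detect only cytokine still in the cell. Both species switch on IFN-α strongly within 2 hours, but mangabeys switch it off earlier. A cell that has finished secreting looks like one that never started.

**2. How should the run be repeated?**

Add brefeldin A at 10 µg/mL 2 hours after the virus in both species, keeping the 18-hour harvest. Include unstimulated and microvesicle controls, plus 10 µM CL097. Start each culture promptly instead of holding blood to assemble a batch, because a few hours' delay may blunt mangabey responses.

**3. What would show that timing caused the blank?**

Direct support for the best block time is sparse, so divide one draw among blocks at 2, 4 and 8 hours, alongside the original 9. Measure mRNA without the drug at 2, 4, 8 and 18 hours. Strong early transcription, together with staining that dwindles as the block gets later, indicates a short response that the first run missed.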